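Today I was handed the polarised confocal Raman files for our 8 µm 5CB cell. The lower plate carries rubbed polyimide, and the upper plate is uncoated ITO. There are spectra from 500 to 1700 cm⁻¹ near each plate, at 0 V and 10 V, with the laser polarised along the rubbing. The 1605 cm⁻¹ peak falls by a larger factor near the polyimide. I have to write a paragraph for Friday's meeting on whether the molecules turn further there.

It is tempting to credit the polyimide, but a plausible anchoring story doesn't validate these ratios. Switching changes the refractive index, so the focus moves and distorts even with the stage still. The collected signal changes by a different factor at each depth, which could produce most of my gap.

I need an intensity from the same volume that ignores orientation, and my files already cover 5CB's 625 cm⁻¹ band. I'll call its area N and the 1605 cm⁻¹ area S, then calculate R = (S_off/N_off)/(S_on/N_on) near each plate. The raw ratio is R times N_off/N_on, so that last factor tells me what the optics contributed. I must carry the noise in N into my error bars. I should also rotate the polarisation on a uniformly aligned, untwisted cell to confirm that N stays flat.

If the two R values agree, I'll write that the gap was optical, although a thin anchored layer could remain unresolved. Only a surviving gap supports different reorientation. Initial ordering is a separate question, which I'll address with field-off S/N.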